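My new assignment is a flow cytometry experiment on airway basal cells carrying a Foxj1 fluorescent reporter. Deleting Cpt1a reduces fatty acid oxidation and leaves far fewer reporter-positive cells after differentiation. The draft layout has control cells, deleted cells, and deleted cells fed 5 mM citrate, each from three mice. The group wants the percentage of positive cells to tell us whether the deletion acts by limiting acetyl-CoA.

A count from supplemented mutant cells reflects both what the supplement repairs and what it suppresses. Citrate, like acetate, can stall airway differentiation at 5 mM with pH adjusted, conceivably through feedback on fat oxidation. Using a deletion and a cytometer does not separate those effects, and neither would measuring acetyl-CoA.

I need control cells fed citrate, plus matched sodium and pH and a starting sample. I will read that added group first. On log percentages, (citrate-fed control − deleted)/(control − deleted) gives my approximate ceiling for rescue. If almost no room remains, I will call the rescue uninformative and seek a tolerated dose before doing any metabolite work.

I also want to see whether cutting cytosolic supply mimics the deletion. I will inhibit SLC25A1 and ATP citrate lyase in separate Cpt1a-intact wells, then score viability and mature ciliated cells near day 10. Some labs see ciliation fall and others do not, so our cells need their own check. I will trust a null only after seeing histone acetylation decline and trying BMS-303141 or a knockdown.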